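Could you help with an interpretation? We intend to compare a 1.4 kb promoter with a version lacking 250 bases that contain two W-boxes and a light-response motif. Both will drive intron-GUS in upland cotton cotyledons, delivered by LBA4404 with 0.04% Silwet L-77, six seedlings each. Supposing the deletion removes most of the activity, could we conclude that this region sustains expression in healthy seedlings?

You would be describing undisturbed tissue from a sample that has just been disturbed. Living cells answer the procedures that prepare them, and their answer is easily recorded as the resting state. Some bone precursor cells, for instance, switch on a stress signal for hours simply because they have been replated, so even untreated controls read high.

Your seedlings are responding to bacteria and surfactant, and W-boxes bind regulators of wound and defence genes. The intact promoter may therefore be boosted while the deletion is not. You could credit the region with everyday expression when it only responds to infection, so that result wouldn't establish your claim.

LBA4404 is the choice when signal is limiting, giving about ten times the GUS of GV3101 and four times that of EHA105. But both it and Silwet increase wound-responsive transcription. Repeat the pair in EHA105 with 0.01% Tween 20, which improves expression without adding to that response. Measure the wound marker GhWRKY40 against GhUBQ7 in inoculated and untreated seedlings, expecting some induction to remain. If the gap between constructs narrows as the marker falls, suspect infection. If it holds, your interpretation is better supported.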